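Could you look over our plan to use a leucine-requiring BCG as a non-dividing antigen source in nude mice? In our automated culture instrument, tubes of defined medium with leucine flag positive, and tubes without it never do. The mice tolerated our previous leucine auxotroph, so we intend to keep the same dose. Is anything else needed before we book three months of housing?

Your negative tubes lack leucine, but mouse tissues contain it. The new strain might multiply on amounts too small for its predecessor, without any reversion.

Wash both and load equal inocula into a twofold leucine series, from full supplement down to submicromolar levels, plus zero. Find where each first outgrows its zero control, confirming by colony counts. If the new strain starts at low micromolar levels or far below the old, assume growth in vivo and favor the stricter strain. No safe cutoff is established, so pilot your dose in nude mice with burden counts and humane endpoints.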